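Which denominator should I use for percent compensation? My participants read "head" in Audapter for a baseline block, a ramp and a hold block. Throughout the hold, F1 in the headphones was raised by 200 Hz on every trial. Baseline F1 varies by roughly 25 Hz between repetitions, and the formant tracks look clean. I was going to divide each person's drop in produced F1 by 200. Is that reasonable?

Yes, use 200 Hz. For each participant, calculate percent compensation = 100 × (mean baseline F1 − mean late-hold F1) / 200. A positive value means that the speaker opposed the shift.

The programmed value becomes a poor guide when the software is asked to shrink natural variation by pulling each utterance toward the speaker's median. The intended remainder is then tiny, so errors in formant estimation and filtering can make up much of what is heard. In that design, you have to choose the setting from remeasured headphone audio.

You added a fixed 200 Hz, about eight times your trial-to-trial variation. Ordinary processing errors are small beside that displacement, and your calculation does not depend on any remainder being close to zero. With clean tracking, there is no reason to discount the shift.

Use the same vowel window in both blocks, decide beforehand which hold trials count as late, and remove mispronunciations as usual. Then report the group mean with a confidence interval, along with the change in hertz.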